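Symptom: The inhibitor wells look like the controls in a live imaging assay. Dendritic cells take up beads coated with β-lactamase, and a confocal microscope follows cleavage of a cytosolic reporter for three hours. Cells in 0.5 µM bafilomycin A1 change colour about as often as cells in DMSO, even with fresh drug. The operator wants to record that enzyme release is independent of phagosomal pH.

Possible cause: The treated phagosomes may still turn slightly acidic, and that may be enough for release. Even a high dose of fresh inhibitor does not guarantee neutrality. Laboratories differ on this, so test it on your microscope.

Remedy:

1. Image matching beads carrying pHrodo and ovalbumin from uptake to three hours in untreated, DMSO and drug wells. Keep acquisition settings fixed and score only internalised beads.
2. Divide the fluorescence gained since uptake under bafilomycin by the gain under DMSO. A fraction reliably above zero reveals remaining acidification. Actual pH values require ionophore calibration in known buffers.
3. Repeat the release assay with additional wells kept in the lowest ammonium chloride concentration that holds pHrodo flat. Confirm that the cleavage reporter still works in it.

Interpretation: If only the base stops release, mild acidity may matter, although swelling or altered trafficking could also explain the block. If release survives both agents with neutralisation confirmed, acidification is dispensable as far as the assay can resolve. Until then, record at most that strong acidification appears unnecessary.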